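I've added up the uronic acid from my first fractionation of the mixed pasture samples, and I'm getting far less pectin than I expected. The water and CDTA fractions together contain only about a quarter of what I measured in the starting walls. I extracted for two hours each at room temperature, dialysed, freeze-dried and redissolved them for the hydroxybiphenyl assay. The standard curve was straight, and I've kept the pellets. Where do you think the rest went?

Most is probably still in your pellets. In order of likelihood:

1. It wasn't extracted. Mild CDTA leaves much pectin behind, and some grass uronic acid belongs to xylan. Try 50 mM sodium carbonate overnight at 4 °C, then 4 M KOH, both with 20 mM borohydride.
2. It didn't redissolve. Dried pectin forms nearly invisible gel specks, so stir overnight, warm and reassay.
3. The starting figure is inflated by neutral sugar browning. Repeat with sulfamate and subtract a blank without hydroxybiphenyl.

Start by assaying washed, dried pellet beside the starting walls, correcting for total pellet mass. If that closes the balance, carry on extracting, and use HPAEC to separate galacturonic from glucuronic acid. If a gap survives all three checks, assay a fresh extract before and after dialysis.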